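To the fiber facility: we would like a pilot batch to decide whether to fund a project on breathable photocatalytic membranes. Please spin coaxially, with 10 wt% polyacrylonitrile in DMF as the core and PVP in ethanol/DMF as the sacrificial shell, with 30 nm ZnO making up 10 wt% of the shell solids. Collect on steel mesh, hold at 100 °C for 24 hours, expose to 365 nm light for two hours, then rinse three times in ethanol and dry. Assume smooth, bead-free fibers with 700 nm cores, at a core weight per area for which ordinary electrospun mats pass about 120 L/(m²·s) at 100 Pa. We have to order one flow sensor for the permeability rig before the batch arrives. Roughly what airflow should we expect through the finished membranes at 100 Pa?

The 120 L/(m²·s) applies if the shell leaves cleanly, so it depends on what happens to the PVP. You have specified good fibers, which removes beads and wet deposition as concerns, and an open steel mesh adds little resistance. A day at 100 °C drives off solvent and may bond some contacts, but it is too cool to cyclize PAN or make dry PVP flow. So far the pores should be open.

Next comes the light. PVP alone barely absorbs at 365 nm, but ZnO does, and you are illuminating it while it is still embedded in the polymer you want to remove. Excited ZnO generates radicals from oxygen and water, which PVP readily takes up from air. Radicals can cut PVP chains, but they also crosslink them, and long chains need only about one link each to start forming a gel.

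That makes some insoluble PVP possible, but losing the airflow requires material to move off the fibers and span gaps of a few micrometers. The cores cannot supply it. PAN becomes solid as its solvent leaves, needs no curing that ZnO could disturb, and does not dissolve in ethanol, so the network stands when the shell goes.

The shell itself is only about 2% ZnO by volume at typical densities. In a dry polymer, radicals should act mainly near the particles, with chain cutting competing against linking in air. Some bound coating may remain, but nothing stated supports forecasting a continuous film. Three ethanol rinses should remove the soluble PVP, and any retained 30 nm particles will merely roughen fibers more than twenty times their width.

You should therefore expect about the ordinary value, roughly 100 L/(m²·s) at 100 Pa, allowing for a little residue or compaction on drying. I am more confident of that order of magnitude than of the exact figure. For an assumed 20 cm² test area, it corresponds to 12 L/min, so order a sensor reading up to about 30 L/min, scaled to your actual area, and have the batch made as written.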